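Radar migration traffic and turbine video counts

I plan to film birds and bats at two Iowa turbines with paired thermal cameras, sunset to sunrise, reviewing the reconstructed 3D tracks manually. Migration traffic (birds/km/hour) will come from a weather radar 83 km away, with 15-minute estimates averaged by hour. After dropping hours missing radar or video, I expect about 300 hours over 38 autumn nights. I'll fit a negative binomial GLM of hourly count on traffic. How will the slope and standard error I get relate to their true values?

The model treats radar traffic as an exact predictor and the 300 hours as independent once traffic is accounted for. Those hours, however, come in 38 runs of about eight. Wind, temperature, cloud, flight altitude and local bat activity persist through a night, so residuals will tend to share a sign. The negative binomial allows extra variance, but does not account for this dependence.

Because traffic also varies largely between nights, these errors do not cancel as independent ones would. As a rough illustration, a within-night residual correlation of 0.3 to 0.5 inflates the variance by up to 1 + 7 × that correlation, or about three to four and a half times. The effective sample would then be nearer 70 to 100 hours. The correlation would have to be below about 0.05 to be negligible, which is unlikely here. Dependence alone mainly damages the standard error, without systematically shifting the slope.

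The predictor raises a separate problem. The radar samples distant airspace, mostly above turbine height, while the cameras see low birds and bats at one site. Averaging four estimates reduces brief noise, but leaves mismatches that last all night. Random mismatch flattens the slope relative to true local traffic: if it made up a quarter of the predictor's variance, the slope would shrink by roughly a quarter. Systematic effects, such as tailwinds increasing traffic while lifting birds above the cameras, could flatten it further.

The reported standard error will therefore very likely be too small, plausibly by a factor of 1.5 to 2, overstating the evidence. The slope can reasonably describe the association with this radar's readings, but probably understates the response to traffic actually passing the turbines. A night random effect with hourly autocorrelation, or a bootstrap of whole nights, will give more realistic uncertainty. Correcting the slope itself would require a local measurement of traffic.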